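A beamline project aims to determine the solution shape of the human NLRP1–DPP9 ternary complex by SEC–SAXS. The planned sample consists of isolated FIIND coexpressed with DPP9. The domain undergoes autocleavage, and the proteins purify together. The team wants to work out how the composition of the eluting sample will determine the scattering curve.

Coexpress free UPA, using SUMO fused directly at residue 1213. The need follows from three points.

1. Ternary assembly consumes a second UPA, but cleaved FIIND keeps hold of its own.
2. That leaves binary binding, which permits copurification but has a Kd near 3 µM.
3. Occupancy equals F/(Kd + F), so dilution to a free FIIND concentration F of 0.5 µM fills roughly one site in seven.

Without added UPA, scattering therefore comes mostly from DPP9 dimer. Reports from different laboratories disagree, so verify a UPA-dependent mass increase before modeling.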